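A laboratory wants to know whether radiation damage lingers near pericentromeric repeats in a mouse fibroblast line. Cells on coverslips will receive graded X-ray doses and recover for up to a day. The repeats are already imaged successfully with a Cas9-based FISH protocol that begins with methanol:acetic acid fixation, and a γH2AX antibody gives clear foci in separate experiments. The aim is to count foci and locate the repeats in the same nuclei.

The natural approach is to run FISH and add antibodies afterward. However, methanol:acetic acid extracts histones, including γH2AX. Expect to lose most foci after heavy damage and nearly all after mild damage, so that lingering lesions appear repaired. Faint 53BP1 foci may persist and give false reassurance.

Staining already completed on methanol-fixed cells survives the acid, with about the same focus counts. The fixative may precipitate the antibodies in place, although this is unproven. The essential rule is therefore to finish both antibody incubations before any acid touches the sample.

1. Fix in prechilled 100% methanol for 5 minutes at −20°C, and wash in PBS.
2. Block in 1% BSA.
3. Incubate with primary antibody overnight at 4°C, and wash.
4. Incubate with an Alexa Fluor 488 or 555 secondary for one hour at room temperature, and wash.
5. Refix in fresh, cold 1:1 methanol:acetic acid for 20 minutes at −20°C, and wash three times in PBS.
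6. Carry out Cas9 nickase binding, helicase unwinding and probe hybridization at 37°C.

No crosslinker is needed, and formaldehyde probably hinders Cas9 access to DNA.

Begin with about 50 cells per condition per replicate, adjusting for the observed variance. Contrast can fall to roughly a third, and measured colocalization can also decline. Set segmentation thresholds on fully processed samples, and compare conditions only within one protocol.

The evidence is thin, comes from human cell lines and is mixed between laboratories, so validate each antibody in your fibroblasts. Across the dose series, compare methanol alone, acid before staining and acid after staining. The last should reproduce the methanol-only response, especially at low doses. Include H2B, which should follow the DNA stain; diffuse peripheral signal suggests extraction. Finally, recount after the complete FISH procedure. Primary cells, tissues and heat-denaturing FISH remain untested, and methanol itself may remove weakly bound proteins.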